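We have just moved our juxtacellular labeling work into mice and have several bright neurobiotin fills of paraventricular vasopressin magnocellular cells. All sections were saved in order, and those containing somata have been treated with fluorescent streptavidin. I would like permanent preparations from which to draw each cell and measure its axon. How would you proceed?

Allow for more than one axon per cell. Rat cells of this type can have two to four axon-like processes, so naming one and calling the rest dendrites could miss half or more of the origins. This rests on few cells without confirmed initial segments, and you will need to see whether it holds in your mice.

1. Complete fluorescence imaging first, including vasopressin and, on candidate axons, vesicular glutamate transporter 2 (vGluT2).

2. Streptavidin already occupies the tracer, so give treated sections biotinylated peroxidase alone at 1:100 overnight. Follow with complete avidin-biotin complex for one hour, then diaminobenzidine. Handle sections alike where possible to keep shrinkage even.

3. At 100×, inventory everything leaving the soma and proximal dendrites, including in neighboring sections. Trace each process to its end before deciding what it is. This step matters most.

4. Sort the non-dendritic processes. Main axons are beaded and sweep laterally past the fornix before turning toward the median eminence, and there may be two. Their branches are collaterals. Additional axon-like processes start independently and contain vGluT2, hold their diameter over long distances, or branch widely into thin strings of beads. Give short beaded dendritic offshoots their own color and leave them unclassified.

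5. Screen alternate sections outward until label ends, then process the intervening ones. Look beside the third ventricle toward the suprachiasmatic nucleus, and in the preoptic area, amygdala and lateral habenula.

6. If a fiber fades at the fornix, stria medullaris or internal capsule, search the tract and its targets. Draw any gap and describe the connection as inferred.

7. Photograph every origin through focus, because tracer can enter a contacting neuron's process. Filled processes form continuous tubes, whereas endogenous biotin forms dots.

8. Report origins and branch points by class, with and without ambiguous processes. Present them as minimums, since axons fill incompletely.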